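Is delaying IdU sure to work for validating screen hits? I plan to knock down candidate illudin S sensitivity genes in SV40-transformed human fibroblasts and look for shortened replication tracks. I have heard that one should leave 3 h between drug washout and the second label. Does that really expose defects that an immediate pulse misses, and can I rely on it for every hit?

Yes, it exposes a defect that immediate labeling largely misses. In at least one such line, PCNA-K164R cells have only slightly shortened IdU tracks directly after treatment. At 3 h after washout, those tracks are significantly shorter than the pre-drug CldU tracks, and wild-type tracks are not. The schedule reveals Polκ and RFWD3 depletion there too.

It is not guaranteed to flag every hit. BRCA1 or RAD51 depletion gives no shortening on it, and nobody has shown that 3 h is the best interval.

1. Set up your knockdowns, wild-type cells with control siRNA, and a K164R or Polκ-depleted positive control, each with drug and vehicle. Do not use BRCA1 or RAD51 as the positive control, or Polη, whose loss does not sensitize those cells to illudin S.
2. Pulse with 25 µM CldU for 30 min.
3. Wash and treat with 50 ng/ml illudin S for 1 h.
4. Wash and incubate in drug-free medium for 3 h. This is the step that matters most.
5. Pulse with 250 µM IdU for 30 min, then spread and stain the fibers.
6. Compare IdU and CldU lengths. Do not insist on touching tracks, since 4 h separate the pulses. Shortening need not mean pure slowing, as fork collapse may contribute.

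Continued adduct formation after washout might explain the lag, but that is untested ground for an argument, and the wait helps whatever the cause.

If your line or dose differs, first run wild type and the positive control at 0 and 3 h, with drug and vehicle. You may omit the wait if drug-dependent shortening separates them clearly and equally at both times, provided you retest normal-looking hits with it. Otherwise retain it, and accept negatives only when the positive control shortens. For your validation, start with the 3 h schedule.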